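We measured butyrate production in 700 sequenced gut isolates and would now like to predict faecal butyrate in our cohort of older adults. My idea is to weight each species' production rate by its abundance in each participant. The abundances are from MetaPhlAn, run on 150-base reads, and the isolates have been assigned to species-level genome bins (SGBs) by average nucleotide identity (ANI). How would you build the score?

Each abundance in your table arose from reads matching an SGB's marker genes, whereas each isolate label arose from comparing whole genomes. These routes can disagree for an entire bin, even on the same database release. A major producer's rate would then be multiplied by zero, or by another organism's abundance, in every participant. Settle the labels before scoring.

1. Choose random isolates from all bins, including those with high ANI, and add every isolate that missed the cutoff. Three to five per bin is sensible, though unvalidated.
2. Use ART to generate 150-base reads at tenfold coverage from each genome separately.
3. Process them with the cohort's MetaPhlAn version, database and options. Expect one dominant SGB. Several substantial hits suggest contamination or ambiguous markers.
4. Tabulate the two labels against each other. Move a whole bin when its tested isolates share one alternative, and resolve mixed bins by profiling every member. Rescue cutoff failures with their MetaPhlAn calls.
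5. Save both labels and your decision, then merge on the printed identifier, retaining any group suffix.

Finally, sum mean production rate times abundance across SGBs. Flag producers undetectable from their own reads as having unknown abundance.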